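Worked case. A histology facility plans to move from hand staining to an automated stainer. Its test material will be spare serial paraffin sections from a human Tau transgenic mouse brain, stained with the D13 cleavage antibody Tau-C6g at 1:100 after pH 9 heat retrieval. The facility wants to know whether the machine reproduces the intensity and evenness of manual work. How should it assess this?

The readout is antibody binding in tissue, where colour alone cannot identify the molecule bound. Under these conditions, Tau-C6g stains mouse brain even without its epitope, so an unknown target may produce some or all of the signal. A claim of D13 cleavage would be unsupported.

The error arises, however, only when the stain is assigned to a molecule. This facility is asking whether two procedures give the same stain. Neighbouring sections contain essentially the same targets, whatever those are, so cross-reaction cannot change the answer.

An ordinary paired comparison will do. Assign alternate sections to hand and machine, using the same reagent lots and spreading the machine's slides across its positions. Image everything at fixed settings, measure optical density in matched regions, and accept the stainer if intensity and evenness fall within the facility's usual tolerance.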